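Anyone sequencing microbes from blood cultures would assume that removing human cells gives cleaner DNA. Yet the resulting extracts can rapidly disable the sequencer's pores, probably because contaminants are carried along, and the microbial DNA goes unread.

Likewise, acidic culture fluids can distort the fluorescence of bacteria used to sense antimicrobials, giving false answers unless neutralised first. That mechanism is unknown, but the pattern is shared: a sample's other contents defeat its measurement.

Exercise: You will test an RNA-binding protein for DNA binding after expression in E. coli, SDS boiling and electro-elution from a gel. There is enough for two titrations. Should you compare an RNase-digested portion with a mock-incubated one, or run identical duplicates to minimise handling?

Solution: Duplicates share any impurity, so an inhibitor makes them agree on a low answer. Bacterial RNA is the carryover here, and the shift is the vulnerable detector. RNA can outlast this purification and mask DNA binding, giving two convincing false negatives. Whereas sequencers can simply omit a step, you must add one, since this contaminant comes with the protein.

Choose the comparison. Digest with RNases A and T1 for 30 minutes at 37°C before adding probe. Run DNA with RNase alone, and both portions without DNA. Trust a weak shift only after confirming solubility and RNA removal. If digestion leaves RNA or precipitates protein, try anion exchange or on-column urea washes with refolding.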